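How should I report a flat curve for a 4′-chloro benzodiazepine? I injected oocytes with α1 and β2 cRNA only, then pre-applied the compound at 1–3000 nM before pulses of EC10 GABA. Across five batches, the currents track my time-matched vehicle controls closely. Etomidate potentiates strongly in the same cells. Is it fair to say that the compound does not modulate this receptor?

A quick verdict of "inactive" can miss two effects that offset each other. That risk arises in receptors with a classical benzodiazepine site, where a compound, particularly one with a 4′ halogen, may potentiate through that site and inhibit through another. With those receptors, you would repeat the curve in flumazenil and look for a drop below the GABA-plus-flumazenil response.

However, you injected only α1 and β2. The classical site lies between an α and a γ subunit, so your receptors do not have it. There is no classical-site potentiation to cover up inhibition, and a flumazenil series would have none to remove. Your ordinary reading is right, and you can finish the analysis as usual.

1. For each oocyte, divide the current with compound by its own control GABA current at every concentration.
2. Divide that ratio by the corresponding vehicle ratio from the same point in the protocol. This removes drift and solvent effects.
3. Average the oocytes within each batch, then treat the five batches as your independent replicates.
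4. Plot the means and 95% confidence intervals against log concentration. Check that there is no trend and that the intervals are narrow enough to exclude a change you would care about.
5. Show the etomidate response alongside, since it establishes that these cells could reveal positive modulation.
6. Leave out an EC50 or IC50. A sigmoid fitted to a horizontal line gives meaningless parameters.

You can then write, "The compound produced no detectable modulation of α1β2 receptors at 1–3000 nM with GABA near EC10."

Keep the subunit composition and concentration range in that sentence. The finding does not tell you what happens at higher concentrations or at γ2-containing receptors, but it answers the question you asked without further recordings.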